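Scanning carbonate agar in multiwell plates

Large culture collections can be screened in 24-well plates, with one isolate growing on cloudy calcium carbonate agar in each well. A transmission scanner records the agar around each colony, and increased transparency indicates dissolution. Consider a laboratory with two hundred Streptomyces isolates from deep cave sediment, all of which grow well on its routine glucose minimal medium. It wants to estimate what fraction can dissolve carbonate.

Allot two wells to each isolate, and make the primary one sugar-free. Simply adding carbonate to the routine medium may miss most dissolvers. Glucose can suppress clearing on minimal agar, although it promotes clearing on dilute nutrient agar, and no scanner can detect a halo that never forms.

Prepare a base containing, per litre, 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 10 g agar and 2 g CaCO₃. Keep it stirred while dispensing. The second well receives the same mixture with 5 g/l glucose, for the few strains that may need sugar. Incubate for four weeks at 28°C, including uninoculated wells of both kinds, and assess growth separately from transparency.

Report the fraction clearing each medium, together with the fraction clearing at least one, which is a lower bound. Evidence for the suppression comes from a narrow range of strains, so check its direction locally by counting isolates positive only without glucose and those positive only with it. The scans measure capacity in culture and do not establish activity in the sediment.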